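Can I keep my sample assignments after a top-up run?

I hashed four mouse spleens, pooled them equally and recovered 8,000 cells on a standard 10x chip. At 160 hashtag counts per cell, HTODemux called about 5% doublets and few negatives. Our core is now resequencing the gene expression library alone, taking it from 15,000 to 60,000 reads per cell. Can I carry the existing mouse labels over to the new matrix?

Yes, join the labels to the new matrix by cell barcode.

A top-up deserves a second look when it adds reads to the sample tags. As tag counts go from hundreds to thousands per cell, HTODemux and GMM-Demux can start rejecting good singlets as doublets. Your core is sequencing only the expression library, however. HTODemux works from the hashtag matrix, and those counts will stay as they are.

Your current calls also look sensible. At roughly 0.8% per 1,000 recovered cells, you would expect 6.4% total doublets. With four equal samples, three-quarters of those carry two different tags, giving 4.8%, which is close to your figure.

Process the two expression runs together so that reads from the same molecule are counted once. Attach the labels, remove the called doublets and do your normal quality filtering. If cell calling admits some new barcodes, retrieve their counts from the original hashtag data and rerun HTODemux on the updated set. You have no reason to change callers or thin any reads.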